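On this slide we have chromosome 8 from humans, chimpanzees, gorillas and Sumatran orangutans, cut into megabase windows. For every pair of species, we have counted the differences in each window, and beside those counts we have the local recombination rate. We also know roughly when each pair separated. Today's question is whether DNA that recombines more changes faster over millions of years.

The tips of ape chromosomes combine heavy recombination with faster substitution, probably partly through GC-biased gene conversion. You might expect that dropping them would just flatten a positive trend. It can actually reverse it. So plot the divergence–recombination covariance against split time twice, using all windows and then the middle half. If the second line sinks ever further below zero, higher-recombination interior windows are substituting more slowly, plausibly because purifying selection works better there. The tips were hiding that. Not every group finds this, so check each chromosome yourselves, and move the cutoff.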